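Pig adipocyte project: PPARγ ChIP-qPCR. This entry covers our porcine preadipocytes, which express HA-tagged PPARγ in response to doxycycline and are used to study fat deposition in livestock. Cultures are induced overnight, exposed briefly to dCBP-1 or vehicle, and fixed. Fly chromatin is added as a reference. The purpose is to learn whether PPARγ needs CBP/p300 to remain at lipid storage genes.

1. Quantify nuclear HA by immunoblot in both arms on the ChIP schedule. Brief CBP/p300 degradation can boost transgene output, although evidence across cell types is lacking.
2. If the bands differ, adjust doxycycline separately for each arm until they agree. At a shared dose, surplus PPARγ could offset weaker binding and leave enrichment looking unaffected. Fly chromatin cannot correct this.
3. Run ChIP at the adjusted doses, rechecking HA and CBP/p300 loss in that harvest. Do not simply divide enrichment by band intensity, because binding may saturate or be cooperative.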